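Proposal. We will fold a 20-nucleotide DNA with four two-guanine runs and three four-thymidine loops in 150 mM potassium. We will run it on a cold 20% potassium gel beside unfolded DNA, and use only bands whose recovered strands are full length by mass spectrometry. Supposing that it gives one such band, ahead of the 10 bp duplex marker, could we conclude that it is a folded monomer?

Review. Most readers would ask whether so fast a band is degraded, but your mass criterion answers that.

I paused instead over assigning identity from position. That fails when two species can occupy the same place, as in prion typing, where mild digestion and one particular antibody can give type 1 samples the band size of type 2. Quadruplex gels have such a place, slightly behind unfolded DNA, where monomers slowed by loop topology mingle with multimers and get overcounted.

Your supposed band lies well clear of it. Unfolded strands of this family run between 15 and 20 bp, whereas migration ahead of 10 bp is characteristic of compact monomeric baskets, which your loops also favour. The ordinary reading would hold. Report a folded monomer, state the DNA and potassium concentrations, and proceed as written.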